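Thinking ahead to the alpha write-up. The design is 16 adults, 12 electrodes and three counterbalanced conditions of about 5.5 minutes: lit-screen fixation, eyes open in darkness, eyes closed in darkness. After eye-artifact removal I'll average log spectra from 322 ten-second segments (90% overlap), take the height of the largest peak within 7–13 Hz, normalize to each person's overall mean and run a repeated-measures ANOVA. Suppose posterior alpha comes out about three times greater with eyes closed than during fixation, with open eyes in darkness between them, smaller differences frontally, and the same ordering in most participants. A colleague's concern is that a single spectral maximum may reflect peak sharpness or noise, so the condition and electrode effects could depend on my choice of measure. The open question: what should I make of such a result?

The height of a spectral maximum responds to the strength of a rhythm, how narrowly its power is concentrated, the broadband background beneath it and estimation noise. The question is whether the last three could produce this pattern with no change in alpha strength.

Noise can be sized first. The 322 overlapping segments amount to roughly 30–60 independent ones, leaving an uncertainty of about 0.7–1 dB per frequency bin. Selecting the largest bin from a flat spectrum might add roughly 1–2 dB, whereas a threefold power ratio is about 4.8 dB. That bias applies to all conditions because their durations match, and it is greatest where the true peak is weakest, so it would tend to shrink the contrast. Noise alone would give scattered peak frequencies and inconsistent orderings, with no reason for a posterior emphasis.

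Sharpness is a fairer concern, since the same total power in a narrower peak gives a greater height. To explain the whole result, however, the peak would have to become about three times narrower on eye closure, with no increase in area, across most participants. Some narrowing is plausible and could affect the exact ratio, but eye closure is well established to increase alpha amplitude itself. A broadband explanation is similarly strained: it would require a large rise in the posterior background with eyes closed, when muscle and ocular activity usually fall. Normalizing by one mean per person preserves that person's ordering.

The result should be read as real, predominantly posterior alpha modulation, greatest with eyes closed, intermediate with eyes open in darkness and lowest during fixation. The threefold figure should be reported as a ratio of peak spectral power, calculated on the linear scale. Integrated 7–13 Hz power would be a simple supplement for the colleague, and would probably give a somewhat smaller ratio with the same ordering and topography.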